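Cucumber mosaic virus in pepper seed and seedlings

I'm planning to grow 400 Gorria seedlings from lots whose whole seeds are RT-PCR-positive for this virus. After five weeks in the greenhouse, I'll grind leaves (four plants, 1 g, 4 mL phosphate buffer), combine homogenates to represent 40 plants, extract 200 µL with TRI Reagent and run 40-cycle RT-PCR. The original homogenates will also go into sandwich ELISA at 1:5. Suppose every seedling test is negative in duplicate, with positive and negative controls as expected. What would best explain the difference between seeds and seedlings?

The best explanation is that the virus, or its residual RNA, is mainly on the seed coat or in other tissues outside the embryo, and rarely or never infects the seedling. Whole-seed RT-PCR detects RNA anywhere in the seed, whether infectious or not, whereas seed transmission of this virus generally requires viable virus in the embryo.

Pooling is unlikely to have hidden an infected plant. After five weeks, a systemically infected seedling should contain abundant virus, and a 40-fold dilution costs only about five PCR cycles. The ELISA provides independent agreement on pools of just four plants, without relying on RNA extraction or amplification.

Zero infections among 400 seedlings puts the upper 95% confidence limit for transmission at roughly 0.75% for these lots under your conditions. You can therefore report viral RNA in the seed lots with no detectable transmission to seedlings. If you want to locate that RNA, test dissected coats, endosperm and embryos separately.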